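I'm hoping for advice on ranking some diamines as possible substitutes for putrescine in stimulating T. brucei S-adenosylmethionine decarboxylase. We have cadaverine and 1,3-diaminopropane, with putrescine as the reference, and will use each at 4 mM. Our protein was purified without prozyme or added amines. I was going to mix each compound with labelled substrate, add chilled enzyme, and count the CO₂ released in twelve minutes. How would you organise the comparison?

Your ranking could confuse the speed of activation with its extent, since even millimolar putrescine seems to act slowly on this protein. Incubate enzyme with each diamine, alongside a buffer control, capped at 37°C for roughly two hours. This reportedly spares basal activity. Add prewarmed substrate last, maintaining the diamine concentrations, and divide each background-subtracted linear rate by the control's. Support for that timing is limited and concerns putrescine only, so sample each mixture across three hours to confirm that stimulation levels off while the control holds steady.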